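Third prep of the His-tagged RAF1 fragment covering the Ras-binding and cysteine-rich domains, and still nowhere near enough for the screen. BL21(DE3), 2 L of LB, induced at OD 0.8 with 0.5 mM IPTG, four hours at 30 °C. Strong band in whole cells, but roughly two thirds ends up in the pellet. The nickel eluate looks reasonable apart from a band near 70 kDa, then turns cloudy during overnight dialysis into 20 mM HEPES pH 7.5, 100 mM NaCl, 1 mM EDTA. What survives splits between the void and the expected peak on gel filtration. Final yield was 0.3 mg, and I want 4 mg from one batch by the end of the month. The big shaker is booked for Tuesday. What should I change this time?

Take out the EDTA. The cysteine-rich domain needs two structural zinc ions, and stripping them overnight with no reducing agent would explain both the cloudiness and the void peak. The insoluble fraction probably reflects fast expression with too little zinc.

For Tuesday, I'd make these changes:

- Add 50 µM zinc chloride to the medium, cool to 18 °C at OD 0.6, and induce overnight with 0.1 to 0.2 mM IPTG. Grow 6 to 8 L, so you need only about a fourfold improvement per litre.
- Lyse cold in 50 mM HEPES pH 7.5, 500 mM NaCl, 10% glycerol, 1 mM TCEP and 20 mM imidazole, with nuclease and EDTA-free protease inhibitors.
- Wash the nickel column with 5 mM ATP and 10 mM magnesium chloride in that buffer, since the 70 kDa band is probably DnaK.
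- Skip dialysis and run gel filtration the same day in 20 mM HEPES pH 7.5, 300 mM NaCl, 10% glycerol, 0.5 mM TCEP and 10 µM zinc chloride. Much more zinc can precipitate His-tagged proteins.
- Keep the protein around 1 to 2 mg/mL and snap-freeze small aliquots.

Low salt is the other likely contributor to the precipitation. To tell the two apart, put a little fresh protein into 100 or 300 mM NaCl, each with and without EDTA, leave it overnight, then spin and run the supernatants on a gel. This also shows whether it will tolerate a lower-salt screening buffer, which should be EDTA-free too.

Save a sample from every step so you can locate any remaining loss, and freeze half the cell pellet until the first half has purified well. You can pool the two for a single screening batch.

If most is still insoluble at 18 °C, move to a His-MBP fusion. If the screen only needs Ras binding, the isolated Ras-binding domain, roughly residues 51 to 131, is much easier to make.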